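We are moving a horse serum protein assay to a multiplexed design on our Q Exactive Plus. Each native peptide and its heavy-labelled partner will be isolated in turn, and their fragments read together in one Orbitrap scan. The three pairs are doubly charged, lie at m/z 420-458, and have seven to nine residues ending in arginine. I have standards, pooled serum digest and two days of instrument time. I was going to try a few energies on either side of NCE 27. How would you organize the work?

Make direct CE 10, the lowest the instrument accepts, the first point of your series. Peptides like yours usually yield the most fragment signal at 10-12. The standard conversion, CE ≈ NCE × (m/z ÷ 500) × 0.9, puts NCE 27 at about 20-22, so a few settings on either side would probably all be excessive. The likely explanation is that a mobile proton lets short peptides cleave with little help, and further energy destroys the products. Reading two precursors' fragments in one scan does not alter that chemistry.

From there, proceed as follows.

1. Run the standards at 10, 12, 14 and onward, with one value per injection, until the signal has unmistakably dropped. Give both members of each pair the same energy.
2. Extract about ten of the most abundant fragments per peptide, and draw their individual and combined area curves. Do not reject a curve for lacking a peak. If it is highest at 10, state that the maximum is at the instrument limit and that the true optimum may be lower.
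3. If you want to evaluate NCE too, acquire an independent series instead of relying on converted numbers. Direct CE will usually give more signal.
4. Inspect the candidates in serum digest, where intense fragments often have interference. In your design, use fragments that retain the label, because unlabelled fragments from the two partners coincide. Select a clean quantifier, choose the energy again from its curve alone, and preserve enough qualifier response to verify ion ratios.
5. Finish with three injections at your selected settings and three at NCE 27.

Treat 10-12 as a guide to where to look. It is based on a small number of peptides on a single instrument, and an occasional short peptide prefers more energy, so let each pair's measurements determine its setting.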